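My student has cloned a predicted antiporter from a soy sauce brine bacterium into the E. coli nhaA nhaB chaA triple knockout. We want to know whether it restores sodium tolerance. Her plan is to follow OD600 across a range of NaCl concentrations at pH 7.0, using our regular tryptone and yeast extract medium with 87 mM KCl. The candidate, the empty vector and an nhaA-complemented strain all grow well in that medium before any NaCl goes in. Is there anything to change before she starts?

Keep your regular medium, including its 87 mM KCl, and run the NaCl series as she proposes. That supplement is a problem when K⁺/H⁺ antiport is scored by alkaline rescue, because it lets the host grow at pH 8.0 without help from the plasmid. Her cultures are at pH 7.0 and the stress is sodium. There is no alkaline selection for potassium to weaken, and the knockout remains sodium-sensitive in this broth.

1. Make one batch of base medium with 10 g tryptone and 5 g yeast extract per litre and 87 mM KCl. Buffer it at pH 7.0 without using NaOH.
2. Prepare portions containing 0, 0.1, 0.2, 0.3 and 0.5 M added NaCl, and check the final pH of each.
3. Grow three separate colonies of each strain without added NaCl, using the plasmid's antibiotic, to an OD600 of about 1.0.
4. Inoculate every condition at 1%. Keep volume, aeration, antibiotic and any inducer identical, and include uninoculated blanks.
5. Incubate at 37 °C and follow OD600 for at least 24 hours. Rescued cells can lag for roughly half a day under sodium stress, so a clear tube the next morning is not yet a negative.
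6. Subtract the blanks and plot the 24-hour density against NaCl concentration for each strain.
7. Check that all strains grew without NaCl, then find the concentrations at which the nhaA strain grew and the empty vector failed. If the series misses that window, repeat with closer steps.

Reproducible growth of the candidate where the empty vector fails shows that it restores sodium tolerance. If you later want to attribute that tolerance to Na⁺/H⁺ exchange, test for sodium-dependent acridine orange dequenching in everted vesicles. If there is no rescue, check that the protein reaches the membrane before concluding that it is inactive.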